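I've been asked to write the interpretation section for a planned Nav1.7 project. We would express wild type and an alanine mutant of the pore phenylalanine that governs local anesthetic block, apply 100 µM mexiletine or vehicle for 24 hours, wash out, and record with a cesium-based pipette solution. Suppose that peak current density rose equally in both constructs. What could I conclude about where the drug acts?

I would be reasoning from one unchanged response to a whole site, using a residue validated for something else. That inference is weak whenever a drug has two effects, because each may involve its own protein conformation and its own essential contacts. A mutant can also retain enough binding to respond to a long exposure.

Here the phenylalanine is validated for block, and my endpoint is a gain in current. I could say that the gain doesn't require that side chain at this dose. If I went on to place the drug outside the local anesthetic region, we might start searching for another target while the right one lay a few residues away.

Nav1.5 gives me a concrete reason for caution. Its chronic response to mexiletine survives F1760A but disappears with Y1767A, probably because the tyrosine holds the drug during trafficking. I can only suspect the same of Nav1.7. I'll therefore propose making the equivalent tyrosine-to-alanine mutant first, identified by alignment and inspected in the structures. We'll split its transfections and those of wild type between drug and vehicle, confirm full availability, and test the construct-by-treatment interaction. If that mutant alone fails to gain current, I'll write that the region is probably required, noting that folding or gating changes could also explain it.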